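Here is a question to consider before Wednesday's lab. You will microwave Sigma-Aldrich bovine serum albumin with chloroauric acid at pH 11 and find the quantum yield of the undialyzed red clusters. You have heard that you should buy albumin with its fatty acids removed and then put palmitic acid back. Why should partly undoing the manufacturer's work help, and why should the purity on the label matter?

The effects are clear, but their causes are unsettled. Six palmitic acid molecules per defatted albumin increase the quantum yield by about a quarter, whether they go in before synthesis or immediately afterward.

We know that albumin holds long-chain fatty acids in hydrophobic pockets and becomes more stable as a result. One possibility, then, is that the clusters sit in stiffer or less polar surroundings and waste less energy as heat. Another is that the ethanol carrying the additive, or palmitate behaving like a soap, changes how many clusters mature into emitters.

As for the label, non-defatted ≥96% albumin gives a yield some 30% below that of non-defatted ≥98%. The ingredient responsible has not been identified.

So you cannot just take the nearest bottle, or assume that the most processed one wins. When you want no extra step, take non-defatted ≥98%. On Wednesday we want the highest yield, so weigh out 40 mg of defatted ≥98%, dissolve it, and add 62 µL of 15 mg/mL palmitic acid in ethanol before the gold.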